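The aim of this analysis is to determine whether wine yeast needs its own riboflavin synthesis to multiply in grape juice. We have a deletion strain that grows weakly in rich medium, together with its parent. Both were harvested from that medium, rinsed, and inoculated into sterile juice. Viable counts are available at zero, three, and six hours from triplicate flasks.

The usual first step would be to compare six-hour doublings and read equality as dispensability. However, rinsed cells retain flavins, and a supply inadequate in rich medium might sustain several divisions in juice.

We will therefore base our conclusion on a longer repeat. Both strains will be precultured in defined medium with either ample riboflavin or a yield-limiting dose that preserves viability, then tested in juice with and without riboflavin. A defect restricted to depleted mutant cells and corrected by riboflavin will indicate a need for synthesis. Existing counts will be reported only for their preculture and duration.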